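A plant biologist would reasonably expect more Agrobacterium to deliver a gene-silencing vector to more seedlings. For gourd seeds soaked for a day, however, success peaks in a fairly thin suspension and drops steeply at the usual leaf-infiltration density, possibly through stress. When benefit has a peak, choosing a high setting for safety sacrifices product.

Exercise.

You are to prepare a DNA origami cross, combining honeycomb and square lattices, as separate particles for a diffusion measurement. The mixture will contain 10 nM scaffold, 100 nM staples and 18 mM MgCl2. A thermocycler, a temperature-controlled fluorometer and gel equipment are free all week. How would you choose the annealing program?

Solution. As with the seeds, there is a dose to choose and a temptation to be generous. Warm time takes the place of bacterial density, and single crosses that of silenced seedlings. A week's ramp would probably let finished crosses associate, making diffusion seem too slow. The analogy cannot supply the right temperatures, so measure them.

Even complicated origami can fold in 1–4 hours within a narrow range, with extra incubation apparently adding mostly aggregates. Set both fluorometer wavelengths to 350 nm to record scattering. Denature, then cool in 1 °C steps of 30 minutes, continuing well below 58 °C because mixed lattices can fold lower. Build the program from 15 minutes at 67 °C, the strongly rising steps held to plateau, and fast cooling to 4 °C. Verify monomers by gel and imaging.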